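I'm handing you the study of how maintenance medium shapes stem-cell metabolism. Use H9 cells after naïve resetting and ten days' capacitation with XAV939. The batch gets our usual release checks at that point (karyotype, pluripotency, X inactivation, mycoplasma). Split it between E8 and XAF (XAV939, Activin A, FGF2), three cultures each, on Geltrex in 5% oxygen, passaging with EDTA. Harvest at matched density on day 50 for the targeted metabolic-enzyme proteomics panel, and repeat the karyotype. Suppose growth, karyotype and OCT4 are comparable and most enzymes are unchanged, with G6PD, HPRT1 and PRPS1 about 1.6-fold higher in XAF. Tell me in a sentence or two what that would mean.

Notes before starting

The tempting reading is that XAF boosts pentose phosphate and purine metabolism, since G6PD feeds ribose production, PRPS1 makes PRPP and HPRT1 consumes it. But all three genes are on the X chromosome, and H9 is female. A shared 1.6-fold rise against a mostly flat panel is about what I would get if roughly sixty percent of cells in one arm expressed a second copy.

Could ordinary differences in culture state explain it? Faster proliferation would raise nucleotide demand, but growth and harvest density match, as do oxygen and matrix. Comparable OCT4 argues against substantial differentiation. An extra X would give the right pattern, but one present in that many cells should show on the repeat karyotype. A karyotype cannot, however, tell me whether both existing X chromosomes are being transcribed.

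Does the release check cover that? It only describes the cells before the split. Naïve resetting reactivates the silent X, and silencing is re-established as cells leave that state, so after ten days of capacitation it is recent and may be unstable. Fifty days allows plenty of time for XIST loss, erosion or expansion of cells that never finished inactivating. Either medium could permit this, and the proteomics would show only the difference between them. Three cultures from one batch could all drift alike, so agreement among replicates would not reassure me.

Direct regulation by tankyrase inhibition or Activin remains possible, because these enzymes really are metabolically linked. That would raise output from the active allele, whereas lost silencing would bring in the other one. I will therefore keep cells from every day-50 culture for allele-specific expression or nascent RNA FISH at these loci, with XIST alongside.

My reply will be that the result most likely reflects greater active X dosage in XAF, through eroded or incompletely maintained inactivation, though I cannot be certain from three proteins. We should call it direct metabolic regulation by the medium only if X inactivation proves comparable at harvest.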